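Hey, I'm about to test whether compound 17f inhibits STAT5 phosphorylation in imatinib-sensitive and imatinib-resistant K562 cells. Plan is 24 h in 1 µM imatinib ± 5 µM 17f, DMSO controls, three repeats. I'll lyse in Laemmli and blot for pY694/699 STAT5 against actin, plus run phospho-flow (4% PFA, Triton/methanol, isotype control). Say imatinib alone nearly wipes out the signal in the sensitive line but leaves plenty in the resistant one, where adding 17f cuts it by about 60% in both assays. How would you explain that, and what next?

Let's write signal as total STAT5 multiplied by the fraction phosphorylated. We have 40% left, which could mean 40% of the phosphorylation on unchanged protein, or unchanged phosphorylation on 40% of the protein.

Now we compare clocks. STAT5 phosphate turns over in minutes to tens of minutes, but we wait 24 hours, roughly one K562 doubling. If synthesis stopped, a half-life of about 18 hours would alone give a 60% fall, and induced degradation could be faster. Protein loss is therefore entirely plausible. Actin and the isotype control cannot detect it, and both assays share that blind spot. A day of combined treatment could also start apoptosis, lowering the signal secondarily.

We can say that resistant cells maintain phospho-STAT5 in imatinib, through residual BCR-ABL or another kinase, and that 17f reduces its amount. We cannot yet say that 17f inhibits phosphorylation.

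Next we blot total STAT5A and STAT5B separately, since the phospho-antibody sees both, at 1, 4 and 24 hours. We include 17f alone, viability and cleaved caspase-3, plus phospho-CRKL for BCR-ABL activity. An early fall in the phospho-to-total ratio supports inhibited phosphorylation. A parallel fall in both means STAT5 depletion, and we then check mRNA and protein turnover.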